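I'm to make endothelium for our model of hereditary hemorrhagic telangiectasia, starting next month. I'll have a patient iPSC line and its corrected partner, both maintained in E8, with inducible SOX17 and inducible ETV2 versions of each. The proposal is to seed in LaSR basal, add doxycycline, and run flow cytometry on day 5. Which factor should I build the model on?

I can't choose from that run alone, because it could undersell both. ETV2 converts only about a third of cells in LaSR basal but around nine in ten in plain DMEM/F12. SOX17 can look nearly inactive until the cells are replated on day 2. That need seems to vary between lines, so I should find out what ours do.

I'll divide one batch of each line among LaSR basal, mTeSR and insulin-free DMEM/F12, with replated and undisturbed wells and matching uninduced controls. Everything will come from E8, and added growth factors will be the same throughout. For replating, I'll use Accutase for five minutes at 37°C, then seed 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632.

On day 5, I'll score VE-cadherin, CD34 and CD31 individually. I also need cell counts, since a better percentage alone only shows better purity. To obtain CD31 with SOX17, I need 25 ng/mL FGF2 from day 2, so every arm will get it. If a factor stays low everywhere, I'll verify its expression. Then I'll choose the factor and conditions that serve both genotypes best.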